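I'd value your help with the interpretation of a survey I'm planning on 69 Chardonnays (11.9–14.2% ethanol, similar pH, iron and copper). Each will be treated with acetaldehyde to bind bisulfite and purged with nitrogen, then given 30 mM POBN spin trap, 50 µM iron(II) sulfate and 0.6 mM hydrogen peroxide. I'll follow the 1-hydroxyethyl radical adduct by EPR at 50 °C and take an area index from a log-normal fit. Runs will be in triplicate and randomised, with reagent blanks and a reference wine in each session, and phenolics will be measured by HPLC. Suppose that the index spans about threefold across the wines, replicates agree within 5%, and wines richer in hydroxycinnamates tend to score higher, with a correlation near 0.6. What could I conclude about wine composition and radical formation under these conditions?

If this survey misled despite good blanks and replicates, the cause would have to belong to each wine and recur in every run. Ethanol is one candidate, since it supplies the trapped radical. However, its range is only about 1.2-fold, and at roughly 2 M it already captures most hydroxyl radicals in every sample. Even a proportional response could not produce a threefold spread.

A second unseen step is adduct loss. The area reflects how much adduct forms and how long it survives, and a reference wine cannot reveal differences in survival among the others. Some contribution is likely, but explaining the whole spread would require roughly threefold differences in lifetime among wines of similar pH and metal content. Formation has a ready reason to vary: peroxide exceeds added iron twelvefold, so sustained production depends on wine reductants, including caffeic acid derivatives, recycling iron(III). Comparing the initial slopes would help separate the two contributions.

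The supported conclusion is that these wines differ reproducibly in net radical adduct accumulation under forced Fenton conditions, for compositional reasons beyond alcohol content. Hydroxycinnamates are associated with about 36% of the variance, consistent with a pro-oxidant role here, although the correlation establishes neither causation nor behaviour during bottle ageing.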